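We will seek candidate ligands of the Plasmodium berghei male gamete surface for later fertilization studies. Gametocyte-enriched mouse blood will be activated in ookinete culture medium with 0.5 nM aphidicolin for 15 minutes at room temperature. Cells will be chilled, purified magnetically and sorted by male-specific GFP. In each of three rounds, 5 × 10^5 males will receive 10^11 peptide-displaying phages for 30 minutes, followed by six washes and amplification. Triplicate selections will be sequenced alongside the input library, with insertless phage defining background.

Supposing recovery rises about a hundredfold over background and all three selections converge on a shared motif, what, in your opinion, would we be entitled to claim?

My first question is what the phages will actually meet. Magnetic purification was developed for parasites containing haemozoin, and cell panning assumes a surface that survives sorting and washing. Free microgametes lack haemozoin and are tiny and fragile, so I expect this procedure to collect activated male cell bodies. Aphidicolin at 0.5 nM is far below the usual micromolar inhibitory range, so some may have already shed their gametes. Does that spoil the target? Probably not, because microgametes take their membrane from the activated male's plasma membrane. The surfaces should overlap substantially, although they need not be identical.

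Could aphidicolin instead trap the males inside their red cells, leaving phages to select on mouse membrane? That would matter if a substantial share stayed enclosed. However, egress depends on calcium-triggered secretion and membrane lysis, which do not require DNA replication, and this dose makes an off-target block especially unlikely. Fifteen minutes in activating medium should let most competent males emerge. Some unactivated cells will still pass the magnet and GFP gate, and TER-119 staining would show how many, but I expect exposed parasite surface to dominate.

I think we could claim a reproducibly selected, peptide-dependent motif that binds the activated male preparation and is a credible candidate ligand of the male gamete surface. Binding to free microgametes, male specificity and any role in fertilization would remain to be shown. I would next test an individual clone or labelled peptide, alongside a scrambled version, on exflagellating males, females and uninfected red cells.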